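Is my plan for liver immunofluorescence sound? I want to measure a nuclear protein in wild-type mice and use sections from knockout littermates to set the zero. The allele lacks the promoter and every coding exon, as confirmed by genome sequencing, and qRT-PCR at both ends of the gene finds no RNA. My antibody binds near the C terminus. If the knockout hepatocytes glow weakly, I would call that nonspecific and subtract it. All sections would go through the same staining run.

Go ahead and use the knockout sections as your blank. The allele you describe makes them a good one.

Weak staining deserves suspicion when a mouse knockout merely removes the start codon or shifts the frame just after it. The downstream coding sequence is then intact, and if the mRNA escapes decay, it can yield a little real protein. This happens with Ki-67. Such a mutant cannot define zero, and a claim of complete absence needs a comparison with an independent null that lacks the transcript.

Your animals already meet that standard. Every coding exon is verifiably gone and the RNA is undetectable, so there is no template for the C terminus your antibody recognises. Any glow comes from something else, such as liver autofluorescence or antibody binding to other molecules. Knockout tissue also captures cross-reactions of the primary antibody, which a slide without that antibody would miss.

You do not need a knockdown or a second allele for this. Match the fixation and exposure, stay within the linear range, and subtract the knockout intensity as planned.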